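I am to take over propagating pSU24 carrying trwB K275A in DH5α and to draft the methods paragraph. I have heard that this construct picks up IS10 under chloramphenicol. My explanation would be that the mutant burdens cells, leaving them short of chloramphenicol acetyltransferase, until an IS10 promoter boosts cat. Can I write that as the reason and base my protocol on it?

I can state that at 25–40 µg/ml the backbone can gain 1.3 kb of IS10 upstream of cat, with the insert's length unchanged. My explanation is only likely. Neither the burden nor increased cat expression is demonstrated, and the drug might stimulate transposition itself. I'll offer it as a hypothesis.

The protocol doesn't depend on it, because less drug helps either way. I'll use 10 µg/ml from the first plate onward, digest minipreps beside the starting DNA, and keep only clones whose backbone hasn't grown.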